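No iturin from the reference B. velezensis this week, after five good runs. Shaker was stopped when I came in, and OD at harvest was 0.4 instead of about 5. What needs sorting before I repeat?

Sort out the shaker first, as the stoppage almost certainly explains the missing iturin. Without shaking, the culture would have run short of oxygen, and iturin mostly accumulates in stationary phase at densities well above OD 0.4. After five good runs, there's little reason to change the strain, medium or extraction.

Find out why it stopped. Check whether the timer expired, someone opened the lid without restarting it, or an unbalanced load tripped the cutout. Then look for a power interruption and enable automatic restart if available. Set it to continuous and run it overnight with a balanced load of water flasks at your usual speed. Include an independent thermometer, since the heating may have stopped too. If it stalls again, have the belt and motor checked and borrow another shaker, ideally with the same orbit so that aeration is comparable.

Meanwhile, streak the reference from the frozen stock and start a fresh preculture from a single colony. Repeat with the same inoculum, temperature and harvest time as the good runs, preferably in duplicate, with flasks no more than a fifth full. Check the OD after a few hours and again the next morning, so you can restart early if growth lags. A note on the lid with your name and finish time helps on a shared shaker.

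Run a retained extract from a good batch, or an iturin standard, alongside the repeat. If that gives no signal either, look at the instrument and sample preparation. If it works and growth is normal but iturin is still missing, spike some into the broth before extraction to distinguish poor recovery from poor production. If growth stays low despite steady shaking, make fresh medium and check the culture's purity.

Record this week's run as an equipment failure, and repeat any test strains that shared the shaker, since their negatives won't be meaningful.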